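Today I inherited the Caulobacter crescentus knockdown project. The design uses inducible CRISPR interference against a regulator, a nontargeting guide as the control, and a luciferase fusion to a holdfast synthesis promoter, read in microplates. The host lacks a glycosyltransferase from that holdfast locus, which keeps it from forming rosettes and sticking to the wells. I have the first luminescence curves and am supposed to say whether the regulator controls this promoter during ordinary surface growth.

A promoter's response to a regulator can depend on whether the matrix pathway it serves is working. That possibility remains when I use a knockdown and measure light. My nontargeting control shares the holdfast deletion, so it can't reveal whether the response would nearly disappear in adhesive cells.

I need both guides in both hosts, holdfast intact and holdfast deleted, with the same reporter. I'll induce all four together under surface-growth conditions and verify comparable knockdown. Attached cells must be included in the measurement. If they make OD unreliable, I'll normalize every strain's endpoint signal to total protein from the thoroughly lysed well.

For each host I'll calculate the knockdown-to-control ratio and the absolute difference, then test guide-by-host interaction with a two-way ANOVA on log activity. My answer about ordinary biofilms comes from the intact host. If only the deleted host responds, I'll reconstruct the strains and, if that repeats, call the effect background dependent.

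The precedent is slim and comes from another organism, so I won't predict a size or direction. The four strains will tell me.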